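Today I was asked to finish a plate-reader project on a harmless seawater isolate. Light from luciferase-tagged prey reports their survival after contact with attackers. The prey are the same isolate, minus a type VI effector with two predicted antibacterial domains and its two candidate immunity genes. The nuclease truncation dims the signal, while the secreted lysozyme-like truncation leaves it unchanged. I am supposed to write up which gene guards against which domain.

I cannot read steady light as an inactive domain. This species might withstand a properly delivered enzyme without its immunity protein, concealing both from me. I need a second luminescent species, one that suffers when that domain is expressed in its periplasm. I also need a secreting attacker with its native antibacterial effectors removed, or they will dim every well. I will restore each truncation separately and test the new prey with neither, either, or both candidates. If just one candidate preserves the light against a truncation, I will pair them.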